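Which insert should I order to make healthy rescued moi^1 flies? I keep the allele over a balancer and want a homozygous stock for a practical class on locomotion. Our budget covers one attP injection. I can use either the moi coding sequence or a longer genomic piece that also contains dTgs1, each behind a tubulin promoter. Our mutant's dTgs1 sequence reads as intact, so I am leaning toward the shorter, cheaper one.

Order the longer piece and leave both genes functional. The two proteins are translated from one RNA, and moi^1 cuts dTgs1 to about half even though its reading frame is intact. With moi alone, expect survivors with sluggish larval movement and a noticeable minority of unexpanded wings. Supplying both restores dTgs1, improves movement and greatly reduces the wing problem. Confirm the protein by western blot and score wings before discarding any adults. Normal adult climbing is not established, so test your class assay against background-matched wild type.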